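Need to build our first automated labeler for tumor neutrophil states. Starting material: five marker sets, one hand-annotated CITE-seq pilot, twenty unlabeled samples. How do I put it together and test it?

I would train a regularized logistic regression on the pilot and make it beat a simple marker baseline.

First isolate neutrophils in every sample. Use permissive cell calling and a floor around 100 to 200 genes, since defaults discard many, then remove doublets and monocytes. Check the pilot labels against protein, merging states you cannot distinguish.

For the baseline, pool all neutrophils, score your five sets with Adjusted Neighborhood Scoring (ANS), and take the highest score. Its closely expression-matched controls reduce the offsets between lists that can push related states into one label with Scanpy, Seurat or UCell. On the pilot, compare its balanced accuracy with cross-validated logistic regression on those five scores. A large gap suggests mismatched scales, while two low values suggest weak markers.

Train the main classifier on log-normalized RNA only, assuming the other samples lack protein. Start with 1,000 to 2,000 variable genes, balanced class weights and ideally at least 100 cells per state. Leave cells unassigned below a probability of about 0.7, tuning that in validation.

Hold out whole donors, with gene selection inside each fold, because random cell splits flatter performance. If the pilot is one donor, annotate two or three more samples for training. Either way, reserve four varied samples, label them blind to predictions, and test once. Report precision and recall per state, plus the unassigned fraction. Agreement between two annotators gives you a realistic target.

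Across the remaining samples, check that states do not simply track depth, batch or dissociation stress. Keep ANS if it performs equally well, though its scores shift with the cells included. Try scANVI if batch effects dominate, and report continuous scores where states blend together.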